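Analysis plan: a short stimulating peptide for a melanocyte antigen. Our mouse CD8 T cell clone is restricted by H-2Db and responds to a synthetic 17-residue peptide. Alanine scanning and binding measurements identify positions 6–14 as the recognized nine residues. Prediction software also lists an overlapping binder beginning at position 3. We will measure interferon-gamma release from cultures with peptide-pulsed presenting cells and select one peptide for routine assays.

The primary candidate will be the exact nine-residue peptide, positions 6–14.

Trimming close to a core needs caution with MHC class II, whose groove is open at both ends. There, native residues as far as four positions before the core can add severalfold to potency and are kept by default. This clone is restricted by H-2Db, a class I molecule. Its closed groove holds the peptide's termini, and extended peptides generally need trimming before they are presented well. We will therefore use ordinary minimal epitope mapping.

1. We will order 6–14, the parent, the one-residue extensions 5–14 and 6–15, and the truncations 7–14 and 6–13. All will have native sequences and free termini, with identity, purity and peptide content confirmed.
2. We will titrate all six together in triplicate, holding cell numbers, pulse time and solvent constant. Each plate will include wells with no peptide and wells with an irrelevant H-2Db binder.
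3. We will fit response = baseline + (maximum − baseline) × dose / (EC50 + dose) and inspect the residuals. If a curve does not approach a plateau, we will extend the dose range or report its EC50 as undetermined.
4. We will run three independent experiments, calculate each peptide's log EC50 difference from 6–14 within each run, and report the mean differences and fitted maxima with confidence intervals.
5. We will adopt 6–14 if it matches or exceeds the parent's potency and maximum and no neighbouring length is reproducibly better. Otherwise, we will revisit the boundaries around the best performer.

Activity from longer peptides may reflect proteolysis in culture or traces of shorter material, so it will not by itself justify retaining a flank. The predicted binder at position 3 needs no further attention, because the selected peptide removes its beginning.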